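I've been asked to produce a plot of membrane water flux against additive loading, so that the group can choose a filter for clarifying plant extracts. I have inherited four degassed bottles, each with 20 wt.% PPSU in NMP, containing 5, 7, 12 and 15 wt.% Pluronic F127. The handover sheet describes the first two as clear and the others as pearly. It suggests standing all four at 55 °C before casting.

My plot will mean little unless every film starts from a homogeneous liquid. Otherwise, I could blame the loading for defects caused by separation in the bottle.

The 55 °C step won't get me there. Heat drives these blends apart, and the two richer ones are two-phase all the way from 20 °C to around 200 °C. Their haze needn't mean that anything was wet.

I'll gently remix any layers in those two, cap them tightly and chill them to about −16 °C, accepting that they may gel. I don't have a validated duration, so I'll try one night. Then they can stand closed for a few hours until they reach 20–25 °C. Any bottle still hazy gets a longer chill.

Once they pour clear and lump-free, I must cast promptly with unheated tools, because I'm relying on how slowly they separate again. A spare vial of each will show me how long I have.

The 5 and 7 wt.% bottles are already single-phase and need no chilling. I'll use one bath temperature throughout, since that also affects flux.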